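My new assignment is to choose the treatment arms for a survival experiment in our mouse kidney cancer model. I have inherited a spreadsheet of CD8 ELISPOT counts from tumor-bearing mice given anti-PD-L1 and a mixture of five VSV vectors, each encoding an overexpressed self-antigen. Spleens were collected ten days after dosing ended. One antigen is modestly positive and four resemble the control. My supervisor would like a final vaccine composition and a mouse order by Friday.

Building the vaccine around the lone positive would assume that the other four have failed, and I don't know that yet. Each was given at a fifth of the total dose and read early. Under those conditions, a self-antigen response can be undetectable at day 10 and present by day 30, even though antiviral kinetics would predict a decline.

Friday's order should therefore cover a repeat screen. I'll preassign cohorts to days 10 and 30 after the final dose and choose the composition from the later one. At both times I need anti-PD-L1 alone and anti-PD-L1 with dose-matched irrelevant vector. Net spots per million will be (stimulated − unstimulated) × 10^6 / CD8 cells plated. Antigens that specifically exceed the time-matched vector control qualify, and the rest get a late test singly at full dose before I cut them. This delay isn't established across models, so my two cohorts will show whether it happens in ours.

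Then I can set the survival arms, including blockade alone, because an immunogenic antigen may still add no tumor control.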